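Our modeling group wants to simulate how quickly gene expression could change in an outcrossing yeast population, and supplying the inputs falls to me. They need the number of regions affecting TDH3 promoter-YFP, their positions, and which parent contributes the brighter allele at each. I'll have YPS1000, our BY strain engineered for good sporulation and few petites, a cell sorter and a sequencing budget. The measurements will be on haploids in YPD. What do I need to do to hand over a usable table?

I should put the cross through three meioses before sorting anything. With this reporter and these parents, three reveal considerably more loci than one, and two extra sorts do not close the gap. Re-sorting strengthens signals and can add small-effect loci, but most peaks keep their position and direction. If I crossed once and counted peaks, I would risk building the whole simulation on too few loci.

Linked alleles travel together, so the sorter selects on each block's net effect, and further meioses shorten the blocks. The added loci might be opposing neighbors that stop canceling, or mainly broad peaks coming apart. My plan is the same either way. Labs differ in the gain they see, so I'll measure ours too.

1. I'll sporulate the hybrid on potassium acetate to at least 50%.
2. I'll digest for one hour in 200 µL of 0.3 mg/mL 100T zymolyase, wash, and vortex in water for two minutes to stick the spores to the tube. After a gentle rinse, I'll sonicate for 10 seconds in 0.02% Triton-X.
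3. I'll save some first-round progeny, mate the rest overnight on YPD, and repeat to three meioses in total, never selecting on brightness.
4. From both the first and third rounds, I'll collect over a million haploids of one mating type and gate the middle 80% by size.
5. I'll sort 100,000 cells from each 5% tail of size-corrected YFP, plus a random sort to estimate the false discovery rate.
6. Time permitting, I'll regrow for 20 hours and re-sort each pool in its own direction, twice, treating both populations alike.
7. I'll sequence the pools and call peaks from their allele-frequency differences.

I expect clearly more third-round peaks at the same false discovery rate. Without that gain, further effort goes into replicates. With it, the modelers get the three-meiosis table, labeled as detected regions, so I'm booking two extra mating and sporulation cycles now.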